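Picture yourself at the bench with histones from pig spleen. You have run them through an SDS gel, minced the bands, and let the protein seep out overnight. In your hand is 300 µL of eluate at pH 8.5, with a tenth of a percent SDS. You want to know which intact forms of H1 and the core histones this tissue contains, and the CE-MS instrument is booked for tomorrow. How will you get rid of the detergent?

Most of you would reach for acetone. Do that here, and H1 may never show up, while other histones acquire extra peaks in steps of 98 daltons. You might take those for biology. The likely explanation is that acetone condenses in base, and the products attach to your protein. An ice bucket won't reliably save you, and neither will a stopwatch.

What you want is trichloroacetic acid at about 25 percent, because it keeps H1 and the pellet goes back into solution. Drip 100 microliters of 100 percent weight-per-volume stock into your tube. Give it half an hour on ice, then ten minutes at 10,000 g in a cold centrifuge. Now that the pellet is acidic, you may use cold acetone, just for two brief washes. Air-dry, dissolve in water, and dry under vacuum before adding 50 millimolar ammonium acetate at pH 9.

This advice rests on modest evidence, so carry a standard with all five histones through it. Compare that with untreated material. Is H1 still there, how much H4 survived, and have any satellites appeared?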